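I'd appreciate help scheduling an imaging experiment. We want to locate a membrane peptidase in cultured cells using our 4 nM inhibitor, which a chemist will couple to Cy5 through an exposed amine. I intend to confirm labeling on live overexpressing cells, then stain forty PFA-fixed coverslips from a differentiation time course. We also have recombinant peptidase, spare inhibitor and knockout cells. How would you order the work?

Put fixed cells into that first pilot. Some inhibitor conjugates label live cells yet fail after PFA, so a good live image would not justify committing your time course. Nor can you assume that the 4 nM figure carries over, as a dye can strengthen or weaken binding considerably even on an exposed amine.

1. Ask the chemist to reserve some precursor for other dyes, such as Alexa488 and Alexa568.
2. Run inhibition curves for the conjugate and its parent on the same plate. Dividing the conjugate's IC50 by the parent's gives the fold change, with values above one indicating lost potency.
3. Stain four groups of overexpressing cells under identical conditions: live and fixed, each with and without excess unlabeled inhibitor added beforehand.
4. Should blockable signal appear only in live cells, try a different dye. Should it appear in neither preparation, with potency reduced, try changing the dye or linker. For signal that resists blocking, use less probe and examine unstained cells.
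5. Once both preparations pass, compare endogenous staining with your knockout.

Stain the forty coverslips with the conjugate that clears those steps.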